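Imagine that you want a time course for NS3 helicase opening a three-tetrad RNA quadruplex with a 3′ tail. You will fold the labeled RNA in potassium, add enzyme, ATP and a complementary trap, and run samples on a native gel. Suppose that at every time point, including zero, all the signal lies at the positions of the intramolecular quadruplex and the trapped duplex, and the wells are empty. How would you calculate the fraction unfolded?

Divide the duplex signal by the sum of duplex and intramolecular quadruplex. That familiar ratio misleads when the RNA also forms a quadruplex from several strands. With a short-loop model RNA in potassium, NS3 yields substantial duplex as that slower form declines, while the intramolecular band doesn't measurably fall. There you would follow every band as a share of its lane.

But look at our lanes. They hold no third species at any time, so nothing else can supply product. Plot the two-band ratio against time, alongside your usual trap-only control.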